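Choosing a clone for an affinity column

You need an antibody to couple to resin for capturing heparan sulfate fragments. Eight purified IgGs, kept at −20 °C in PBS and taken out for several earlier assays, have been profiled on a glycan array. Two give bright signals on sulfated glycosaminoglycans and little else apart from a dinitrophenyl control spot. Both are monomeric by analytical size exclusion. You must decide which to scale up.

The usual choice is the brightest monomeric clone, but IgG frozen unprotected can acquire selective-looking binding that size exclusion misses. Dinitrophenyl binding is a warning of this, and acid elution can add signals on charged glycosaminoglycans. Postpone scale-up and prepare both clones afresh with minimal acid exposure. Add 0.2 M trehalose before any freezing, since albumin would also couple to the resin. Repeat the array beside an identically handled anti-protein IgG, watching those suspect spots. Advance a clone only if its glycan binding persists, is absent from the control and is confirmed independently.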